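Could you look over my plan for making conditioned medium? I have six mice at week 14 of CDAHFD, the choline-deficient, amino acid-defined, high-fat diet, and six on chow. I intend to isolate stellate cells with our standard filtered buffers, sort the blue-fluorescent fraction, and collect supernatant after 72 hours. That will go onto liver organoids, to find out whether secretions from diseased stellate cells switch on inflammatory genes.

Your biggest risk is transferring bacteria to the organoids and reading the response as stellate signaling. CDAHFD livers can seed every culture despite excellent technique, probably because gut organisms reached them during life.

Leave the EGTA flush as it is. Make all later buffers, including those for staining and sorting, with 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin. Continue antibiotics during conditioning. Their influence on secretion is unknown, so use them equally in the chow arm and in cell-free control medium.

Rehearse with one mouse per diet plus a well of buffer, and examine them daily. Bacteria restricted to the CDAHFD well suggest a tissue source, which you can investigate by 16S qPCR on liver. Clear medium does not prove sterility, and antibiotics do not remove endotoxin.

Then decide whose secretions you want. Your blue fraction may include swollen, droplet-laden cells that also glow green under the 488 nm laser. They appear stellate, although fibrosis is usually associated with droplet loss. Sort them separately, check desmin against CD45 and F4/80, and seed by manual live counts, since roughly a fifth may be dead.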